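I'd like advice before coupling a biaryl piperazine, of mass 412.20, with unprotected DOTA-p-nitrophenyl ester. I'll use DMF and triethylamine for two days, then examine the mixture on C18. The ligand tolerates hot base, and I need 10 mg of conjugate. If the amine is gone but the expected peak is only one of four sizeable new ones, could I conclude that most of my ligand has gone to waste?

That would treat every peak except the target as a permanent loss. A reaction can use up its starting material while leaving product in modified forms that are still recoverable, so counting peaks can make good chemistry look bad.

Here the extra peaks could be your conjugate bearing one, two or three p-nitrophenyl groups on the chelator. Why they form is unknown, but heat removes the groups, so you might be writing off usable material.

Look for neutral masses of 919.40, 1040.42 and 1161.44, eluting after the product at 798.38. If they are there, stir the mixture at 70 °C for 3 hours before concentrating or acidifying it. Cool a sample and repeat the analysis. Those peaks should disappear as the product grows, and you can then proceed to HPLC.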